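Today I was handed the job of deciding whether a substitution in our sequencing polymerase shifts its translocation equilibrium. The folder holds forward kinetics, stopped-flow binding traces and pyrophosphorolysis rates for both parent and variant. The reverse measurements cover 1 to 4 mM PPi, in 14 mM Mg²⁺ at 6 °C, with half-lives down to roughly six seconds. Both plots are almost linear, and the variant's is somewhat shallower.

A shallower slope could mean less pretranslocated complex, weaker PPi binding or a lower kmax. I need curvature in k = kmax[PPi]/(Kd,app + [PPi]) before I can start separating those.

That takes me past the solubility ceiling near 5 mM. However, solid needs something like 30 seconds to form, and my reactions should be largely over in 20. That delay has little evidence behind it, so I will clock turbidity myself.

Provided PPi binds neither protein without metal, it goes in the enzyme–DNA syringe. The other syringe gets all the Mg²⁺ and the unlabeled terminal dNTP, at 20 µM. I will work up to 12 mM. Going beyond total magnesium would need fresh validation.

I am tempted to divide by predicted catalytic metal occupancy, but if nucleotide departure is the bottleneck, that would inflate my top points. I will leave them alone, check for stalled tails, and rerun with more magnesium if initial rates dip.

Then I will fit everything globally with an explicit translocation step, and compare that equilibrium between the proteins.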